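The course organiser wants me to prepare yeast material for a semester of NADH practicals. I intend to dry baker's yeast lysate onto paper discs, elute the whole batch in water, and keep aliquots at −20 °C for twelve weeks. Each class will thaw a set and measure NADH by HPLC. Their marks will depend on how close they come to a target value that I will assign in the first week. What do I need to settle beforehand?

The marking is fair only if the last aliquot reads like the first. My instinct is to allow for some decay, since NADH oxidises easily, but a stored extract can also read high. Water eluates of human blood spots on untreated cards show about 1.5 to nearly 3 times their initial NAD+ after a couple of months at −20 °C. My own view is that enzymes come through the drying and resume work in the water. Yeast NADH might go up, go down or hold steady, so I need to measure it before writing an answer key.

First, I will make a few independent preparations and analyse a portion of each eluate immediately. I will also measure the fresh lysate, to separate losses on the disc from changes in the freezer.

Second, I will divide the remaining eluate. Half will be frozen as it is, and half will get two volumes of acetonitrile beforehand, 400 µL for every 200 µL. That 67% mixture stops the NAD+ rise in blood eluates, which makes it the first thing to try if my readings climb. It has to go in at the start, as adding it to stored blood eluates undoes nothing.

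Third, I will measure both sets at four, eight and twelve weeks against fresh standards, allowing for the threefold dilution and checking that the solvent does not spoil the peak shape. A condition must stay between 85% and 115% of the immediate result throughout. A result of 140% is a failure, however reassuring a big peak looks.

Fourth, I will hold the acetonitrile set to the same standard. NMN from untreated blood cards reads even lower when stored in that solvent, so it may not suit NADH either.

If an aliquot batch drifts, I will replace it instead of adjusting students' answers by a factor. If neither condition passes, each class will get fresh extract with a target measured that day. I will start the twelve-week check now and make the teaching batch only by a method that passes.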